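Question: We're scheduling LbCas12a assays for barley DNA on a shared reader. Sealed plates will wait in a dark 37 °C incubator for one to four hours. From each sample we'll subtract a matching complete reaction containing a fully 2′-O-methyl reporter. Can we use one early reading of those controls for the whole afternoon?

Best answer: Photobleaching would be most people's concern, but your plates wait in darkness.

Your shortcut needs an inhibited process to be entirely still, and catalysts make much of small openings. In yeast, a potent enzyme can stunt growth even with its gene switched off, probably because a few molecules still get made and each acts many times.

Your opening is whatever susceptibility the modified reporter retains. Its signal could grow all afternoon, most in target-rich samples. An early reading wouldn't represent later ones, and rereading would subtract real activity as background.

Activated LbCas12a can cleave fully 2′-O-methyl and phosphorothioate reporters. Use locked nucleic acid (LNA) at every position, since partial LNA just delays or redirects cleavage. Labs report mixed results, so before booking, follow both controls and plain DNA at 200 nM, with and without 20 nM target, for five hours. Reuse an early reading only if that control stays flat, matches its no-target wells and remains intact on a urea gel.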